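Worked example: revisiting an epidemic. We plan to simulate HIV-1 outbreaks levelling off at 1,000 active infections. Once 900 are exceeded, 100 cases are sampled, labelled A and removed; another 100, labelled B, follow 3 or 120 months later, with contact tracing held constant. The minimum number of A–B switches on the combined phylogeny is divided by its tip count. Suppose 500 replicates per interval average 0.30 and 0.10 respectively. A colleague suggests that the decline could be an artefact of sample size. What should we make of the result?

Let's turn the scores back into counts. Both trees have 200 tips, so we are comparing about 60 switches with 20. The ceiling is 100, and random labels would give roughly 60 to 70, so the three-month samples are close to fully mixed.

Could sample size explain the drop? Dividing by tip count doesn't remove all dependence on sampling density, so other sample sizes could give other scores. Here, though, both intervals use 100 plus 100 tips from about 900 to 1,000 active infections. A difference of around 10% in sampling fraction is far too small to explain a threefold change.

Could removing A deplete its relatives? We remove only about 11% of cases, leaving over 800, and we do so identically for both intervals. Meanwhile, three months allows little turnover, whereas ten years allows many lineages to die out and others to expand. B cases then increasingly cluster with each other, requiring fewer switches.

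We should read the decline as real lineage turnover in this model: the original sample represents the epidemic well after three months and much less well after ten years. The exact scores are specific to this sampling design, but sample size doesn't explain their difference.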